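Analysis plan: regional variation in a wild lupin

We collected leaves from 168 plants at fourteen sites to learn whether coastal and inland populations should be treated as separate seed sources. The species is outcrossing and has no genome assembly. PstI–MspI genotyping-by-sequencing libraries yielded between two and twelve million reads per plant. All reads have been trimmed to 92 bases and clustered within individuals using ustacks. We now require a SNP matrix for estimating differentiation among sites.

Loci will be merged across plants by a second pass of ustacks. The conventional merger, cstacks, can discard most shared tags without warning, and deeply sequenced loci are especially vulnerable.

1. We will extract all consensus sequences from each plant and name them uniquely by plant and locus.
2. These will be written to a single FASTQ file with a uniform, high quality score.
3. We will cluster that file with `ustacks -m 1 -M 2 -N 4`. The minimum depth of one is essential because every record is an already assembled locus. The mismatch allowance suits variable material.
4. Clusters containing at least 84 distinct plants, or 50%, will be retained.
5. The retained tags will undergo an all-against-all blastn search, and each group with at least 98% identity will contribute one representative. This must precede alignment. Alleles left as separate references divide the reads between them, making a heterozygote appear as two homozygous loci and concealing its SNP.
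6. Trimmed reads will be aligned to the representatives with Bowtie 2. SNPs will be called with GATK, and genotypes supported by fewer than eight reads will be set to missing.

Support for this approach is limited to a few plant datasets and older software. We will therefore also run our installed cstacks with comparable settings and confirm that nearly all its shared tags appear in our reference. Little gain is expected if it already performs well. We will also subsample reads to verify that shared tag counts climb to a plateau with depth.

If a looser presence threshold produces fewer SNPs, we will look for residual allelic duplicates. Neighbouring mismatch and identity values will be tested, with stricter values adopted if excess heterozygosity or conflicting genotypes within tags indicate merged paralogs. Differentiation will be estimated once these checks are satisfied.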